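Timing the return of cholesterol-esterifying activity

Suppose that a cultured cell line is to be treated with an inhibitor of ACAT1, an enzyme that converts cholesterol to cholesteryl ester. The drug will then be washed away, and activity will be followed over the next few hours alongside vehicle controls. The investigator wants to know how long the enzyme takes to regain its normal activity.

Measure this in lysates reconstituted into mixed micelles with excess cholesterol. The obvious alternative, feeding labeled oleate to intact cells, reflects conditions inside the cell as well as the state of the enzyme. After removal of the inhibitor K-604, it gives values well above vehicle in N9, SH-SY5Y and CHO cells. Yet in N9 lysates assayed in micelles, activity simply regains the vehicle level after about an hour of washout. Extra cholesterol near the enzyme is a likely, though unproven, reason for the difference.

1. Grow and treat the cells in six-well plates. Harvest one set of inhibitor and vehicle wells without washout.
2. Wash the remaining wells identically, and harvest both groups at intervals such as 30, 60 and 120 minutes.
3. Lyse each well in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Measure the protein concentration.
4. Combine 10 µL of lysate with 100 µL of micelles made of 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate.
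5. Add radiolabeled oleoyl-CoA and incubate for ten minutes at 37°C.
6. Extract with chloroform:methanol (2:1), resolve the lipids by thin-layer chromatography, and count the cholesteryl ester band.
7. Calculate percent activity as 100 × (treated counts per milligram of protein) ÷ (vehicle counts per milligram at the same time point).

The one-hour figure belongs to K-604 in N9 cells. Another inhibitor, F12511, still inhibits strongly after eight hours of washing, and neither the overshoot nor the timing is established for other compounds, ACAT2, primary cells or tissues.

Inhibition by sub-micromolar K-604 remains visible despite the detergent and dilution. For a new compound or cell type, first confirm that lysate from treated, unwashed cells is inhibited, since the curve needs that starting point. Then run the series and report when activity rejoins vehicle.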